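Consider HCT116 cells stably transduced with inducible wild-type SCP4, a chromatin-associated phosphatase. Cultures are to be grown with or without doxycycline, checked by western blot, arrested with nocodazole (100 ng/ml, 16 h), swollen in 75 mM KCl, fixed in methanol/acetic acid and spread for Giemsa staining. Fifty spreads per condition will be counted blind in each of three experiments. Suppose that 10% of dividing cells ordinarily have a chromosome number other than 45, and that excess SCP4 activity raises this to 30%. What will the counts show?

The counts will show about three times as many abnormal spreads after induction. In each experiment, roughly 5 of 50 uninduced spreads and 15 of 50 induced spreads will have a chromosome number other than 45, giving totals near 15 and 45 out of 150. The mode will remain 45 in both groups.

Nocodazole holds cells in mitosis before their chromatids separate, so each spread reports the chromosomes that the cell inherited from earlier divisions. Sixteen hours is too short for many cells to slip out of arrest, replicate their DNA and reach mitosis again. Occasional chromosome loss during spreading may raise both figures slightly.

Sampling will move the individual counts by roughly two or three spreads either way. Across all three experiments, the 20 percentage point difference has a standard error of roughly 4.5 points, so it should be clearly visible.

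Could doxycycline, or the sheer load of a chromatin-binding protein, alter these numbers? Either would have to cause substantial missegregation of its own. Doxycycline at ordinary inducing doses is unlikely to do so, and nothing here suggests an additional effect of protein load. The rise to 30% is already given as a consequence of SCP4 activity, and any extra disturbance would tend to widen the gap. The expected result remains about 10% abnormal spreads without doxycycline and about 30% with it.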